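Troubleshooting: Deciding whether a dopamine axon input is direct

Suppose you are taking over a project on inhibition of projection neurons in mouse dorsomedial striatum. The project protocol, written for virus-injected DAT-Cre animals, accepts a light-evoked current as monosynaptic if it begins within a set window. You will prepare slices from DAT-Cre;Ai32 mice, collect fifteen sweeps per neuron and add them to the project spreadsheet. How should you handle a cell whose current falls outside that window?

Inhibitory currents from striatal dopamine axons have a longer latency when channelrhodopsin is supplied by Ai32 than when it is supplied by virus. A direct input can therefore miss your inherited window. Weaker expression in the reporter is the probable reason, though effects of either route on terminal excitability or release have not been excluded.

1. **Sort the spreadsheet by expression route.** Stop applying the viral window to Ai32 cells, and never average latencies across the two. This matters more than any adjustment to the rig. Amplitude, kinetics and rundown are comparable and can stay combined.

2. **Make conditions consistent.** You can use wide-field 473 nm pulses of 1 ms at 5 mW/mm², spaced 30 seconds apart, in a bath at 32–34°C. Block fast glutamate transmission with 10 μM NBQX and 10 μM R-CPP, and GABA-B modulation with 2–5 μM CGP55845. These settings work but have not been shown to beat others, and the offset persists under matched conditions.

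3. **Score sweeps individually.** Subtract flash onset time from current onset time, and note any failures. Take the cell's mean as its latency and the standard deviation as its jitter.

4. **Inspect those two numbers separately.** Expect low jitter in dorsal striatum with either route. It does not show that the latencies are interchangeable, since adding the same delay to every sweep leaves the standard deviation untouched.

5. **Build an Ai32 benchmark.** Record a known monosynaptic connection in Ai32 mice with your settings, and compare the questionable cell with it.

6. **Classify the response.** If it is late, scattered and prone to failure against that benchmark, suspect marginal or polysynaptic activation, and start by varying light power. If its latency matches and its jitter is low, you have evidence for a direct input, although not proof. Keep that cell as consistent with monosynaptic transmission, even if it misses the old window.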